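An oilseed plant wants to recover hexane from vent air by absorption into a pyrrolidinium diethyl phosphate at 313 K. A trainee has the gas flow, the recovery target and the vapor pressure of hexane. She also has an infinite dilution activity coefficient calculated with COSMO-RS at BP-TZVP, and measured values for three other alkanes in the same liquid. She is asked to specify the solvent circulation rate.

**1. How could her calculated value spoil the design?**

For dilute gas and clean solvent, the minimum molar solvent flow is approximately fGγ∞Psat/P, where f is fractional recovery, G is molar gas flow, Psat is vapor pressure and P is total pressure. BP-TZVP tends to underestimate alkane γ∞ in these liquids, so she would circulate too little.

**2. Would upgrading to BP-TZVPD-FINE help?**

It would probably inflate the flow around tenfold. FINE is the best starting choice for alcohols, ketones and ethers. For hydrocarbons, the cheapest option, BP-SVP-AM1, is usually nearest the truth, although still low. Experience elsewhere is mixed, so she should confirm this with her three alkanes.

**3. How does she reach a defensible flow?**

She predicts those alkanes at all three levels, using files built for each parametrization. With separately entered ions, she halves γ∞ unless the program has done so. She selects the level minimizing the root mean square of ln(predicted/measured) and recalculates hexane. She then checks that the absorber still meets its target if γ∞ is twice that prediction.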